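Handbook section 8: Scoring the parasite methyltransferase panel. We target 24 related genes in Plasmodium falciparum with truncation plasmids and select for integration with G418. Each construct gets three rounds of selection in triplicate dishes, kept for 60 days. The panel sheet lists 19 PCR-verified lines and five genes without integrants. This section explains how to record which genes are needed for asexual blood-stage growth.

Enter all five as "Undetermined (no integrants recovered)", and never as "likely essential". Construct and locus problems recur in every dish, so repeated selections cannot exclude them.

1. Multiply the panel size by the failure rate for dispensable genes. Allow roughly one in six, giving four failures here, so most of the five could be dispensable. That rate rests on thin evidence, so check it on known dispensable targets.
2. Search for verified knockouts. List transposon predictions and knockdowns separately, because both can disagree with deletions.
3. Excise the catalytic region of unresolved genes with DiCre, which separates building a line from testing its survival. Confirm excision by PCR, and protein loss where detectable.
4. Follow growth against mock-treated controls for about four cycles to catch delayed defects.
5. Write "Essential" only if verified inactivation stops proliferation, ideally in independent clones. Verified mutants that keep multiplying are "Dispensable in vitro". Record their growth separately, because they may be slow.
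6. Exclude untested failures from the essential count, since their cause remains unknown.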